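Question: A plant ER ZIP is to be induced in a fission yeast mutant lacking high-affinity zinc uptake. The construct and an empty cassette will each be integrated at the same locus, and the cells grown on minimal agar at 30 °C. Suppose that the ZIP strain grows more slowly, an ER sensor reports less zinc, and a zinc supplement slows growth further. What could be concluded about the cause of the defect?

Model answer: Disruption of the integration site is not the explanation, since the control shares it. The difficulty is that a transfer has two consequences and only one would be measured. Whatever leaves a compartment turns up elsewhere, and the change that we happen to observe need not be the one that hurts.

The sensor would show zinc falling in the ER while any cytosolic rise went unseen. Blaming ER starvation could thus reverse the truth. In uptake-deficient budding yeast, an ER/Golgi ZIP can restrict growth, apparently through too much cytosolic zinc. For another protein in another yeast, this is only a suspicion. The supplement's effect would fit it, but would also fit an ailing strain coping poorly with an unrelated stress.

The cause would therefore remain open. To test it, plate both strains under inducing conditions with and without TPEN, a chelator that reaches the cytosol. The budding yeast starting dose, 20 µM, may need adjusting until the control tolerates it. If excess zinc is responsible, the ZIP strain itself should improve, which neither ER starvation nor expression burden predicts. Only with that rescue should cytosolic excess become the favoured explanation.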